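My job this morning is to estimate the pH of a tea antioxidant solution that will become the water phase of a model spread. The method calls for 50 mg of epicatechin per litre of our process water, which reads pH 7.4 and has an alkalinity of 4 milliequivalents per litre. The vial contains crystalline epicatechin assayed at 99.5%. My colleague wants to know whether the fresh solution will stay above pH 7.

Tea preparations can be much more acidic than their catechins imply when the rest of the powder contains acid, possibly added as a stabiliser. This vial is 99.5% epicatechin, so the named compound is effectively the whole preparation, and I can calculate from it as usual.

Dividing 50 mg/L by 290 g/mol gives about 0.17 mmol/L. With a pKa above 8, only a small fraction ionises at pH 7.4, and the water's bicarbonate easily absorbs that. I will tell my colleague to expect about pH 7.4 and proceed with the recipe.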